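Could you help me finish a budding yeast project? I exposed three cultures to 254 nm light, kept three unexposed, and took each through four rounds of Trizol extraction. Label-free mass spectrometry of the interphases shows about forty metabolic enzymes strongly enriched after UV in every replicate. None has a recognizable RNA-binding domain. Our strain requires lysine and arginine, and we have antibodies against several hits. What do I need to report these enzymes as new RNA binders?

Announcing forty binders now could mistake carryover for binding. More uncrosslinked protein reaches the interphase when crosslinked complexes are present, so your controls underestimate background. Extra replicates or extractions will not cure that. For now, these are UV-enriched candidates.

1. Most importantly, grow light and heavy SILAC cultures, irradiate one, and combine equal amounts before extraction. Free protein from both then travels together.
2. Precipitate complexes using chloroform and lithium chloride in isopropanol, since methanol precipitation also collects free protein. Deplete DNA and repeat.
3. From irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Threefold enrichment means only half the recovered protein is bound. Distrust scarce proteins and ratios below 1.
4. Before protease digestion, immunoblot equal aliquots with and without RNase. Claim binding only if RNase strengthens the band at normal mass. Include unirradiated material, Pab1 as a known binder, and tubulin, and confirm digestion by RNA staining.

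An unchanged band leaves binding unproven and calls for an independent in-cell assay. This procedure rests mainly on human cells, so check your yeast controls first.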